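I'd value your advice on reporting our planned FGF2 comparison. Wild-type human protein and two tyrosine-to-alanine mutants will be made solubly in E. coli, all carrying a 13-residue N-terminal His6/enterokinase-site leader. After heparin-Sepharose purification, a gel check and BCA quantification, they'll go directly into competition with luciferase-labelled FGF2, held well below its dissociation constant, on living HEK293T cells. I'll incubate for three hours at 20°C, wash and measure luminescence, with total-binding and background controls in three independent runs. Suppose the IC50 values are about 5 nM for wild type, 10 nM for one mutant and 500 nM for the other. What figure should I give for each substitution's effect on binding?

With tracer well below its dissociation constant, each IC50 approximates the competitor's inhibition constant, so the ratios estimate relative affinity unless something in the preparation or assay distorts them.

The uncleaved leader could conceivably disturb folding or receptor contacts. However, FGF2's N-terminus is flexible and lies outside the folded core, and all three proteins carry the same extension, so a modest effect should largely cancel. Heparin binding and nanomolar competition by wild type also argue against serious damage.

Heparin-Sepharose contributes salt as well as purity, since FGF2 elutes at roughly 1.5 M NaCl. Without desalting, the weakest competitor brings the most salt, which could itself displace tracer. For an illustrative stock of 1 mg/ml, roughly 55 μM, the 500 nM midpoint adds only about 14 mM NaCl, too little to change the conclusion. A tenfold weaker stock would add about 140 mM and could understate the mutant's defect. The actual dilution is therefore worth checking, with matched elution buffer or desalting if the stock is dilute.

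The cells also offer heparan sulfate, which binds FGF2 alongside its receptors and could compress differences between the proteins. Yet a mutant that still purifies on heparin while competing a hundredfold less well suggests that the signal mainly reflects receptor-dependent binding. Binding to heparan sulfate or plastic would have to remove much of the 5 nM wild-type protein to alter the ratios greatly, which is unlikely at ordinary cell densities with carrier protein.

The figures to report are about a 2-fold and about a 100-fold reduction in apparent affinity, equivalent to roughly 50% and 1% of wild-type binding potency. Give the IC50 values and their intervals alongside, described as competition on HEK293T cells at 20°C relative to identically tagged wild type. The first substitution has at most a small effect, whereas the second severely impairs binding.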